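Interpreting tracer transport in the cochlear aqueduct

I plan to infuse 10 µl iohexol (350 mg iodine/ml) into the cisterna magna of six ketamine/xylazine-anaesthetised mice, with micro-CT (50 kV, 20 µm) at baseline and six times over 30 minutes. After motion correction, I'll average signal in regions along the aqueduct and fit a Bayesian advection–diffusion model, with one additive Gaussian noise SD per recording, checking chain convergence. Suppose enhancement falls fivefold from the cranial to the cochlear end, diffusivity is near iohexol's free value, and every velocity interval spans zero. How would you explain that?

The cisternal infusion supplies tracer at the cranial end, while the much larger volume of cochlear perilymph dilutes it at the other. Diffusion between this source and sink can sustain a fivefold gradient. With a diffusivity of a few hundred µm²/s and a duct a few hundred micrometres long, iohexol crosses in minutes, well within your recording.

Could noise rising with iodine concentration make the single noise SD misleading? It would have to differ substantially between the two ends. CT noise depends mainly on photon counts along rays through the whole head, and both ends lie behind much the same bone and soft tissue. Even tens of milligrams of iodine per millilitre across such a narrow duct remove only roughly a percent of the photons. Fivefold differences in enhancement therefore come with almost identical noise, and constant additive noise is a reasonable model.

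Flow would rival diffusion at a velocity of about D/L, roughly 1 µm/s here. Much faster flow towards the cochlea would fill most of the duct to near the cranial concentration, while strong oscillatory mixing would raise the apparent diffusivity above its free value. Your results suggest neither, although slow flow within the velocity intervals remains possible.

The best explanation is that iohexol moves along the aqueduct mainly by essentially unhindered diffusion, with no detectable net flow under these conditions.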